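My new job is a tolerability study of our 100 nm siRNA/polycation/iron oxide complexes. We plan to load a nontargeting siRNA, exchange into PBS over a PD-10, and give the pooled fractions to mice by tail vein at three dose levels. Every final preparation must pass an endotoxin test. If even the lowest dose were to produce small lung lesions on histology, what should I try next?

Endotoxin would be most people's first thought, but contaminated preparations will already have been excluded.

I'm less sure that "100 nm" describes what enters the mouse. That figure precedes a change of medium, and even a gentle change can upset structures that rely on charge to stay separate. With these complexes, the desalting run itself can yield aggregates a micron or so wide, probably because they touch resin while repulsion is weak. Those can lodge in lung capillaries. I can't assume that they would explain lesions, but if they did, I would be blaming the chemistry for a handling problem and setting the tolerated dose too low.

Before lowering the dose, then, I'd compare sizes before and after the column. Better still, I'll do that before any animal is injected, and add a sterile 0.22 µm PVDF filtration of the pool. About 80% should come through. I want a single population, a polydispersity index below about 0.3, and a gel showing free siRNA only when heparin is added. Then I'll measure the filtrate against a particle calibration curve and derive all three dose levels from that concentration.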